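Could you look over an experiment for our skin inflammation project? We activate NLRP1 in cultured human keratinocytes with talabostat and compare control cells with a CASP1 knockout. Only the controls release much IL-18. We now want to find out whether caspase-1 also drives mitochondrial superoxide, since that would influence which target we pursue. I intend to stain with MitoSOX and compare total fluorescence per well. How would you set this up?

Build the experiment around a comparison with and without 5 mM glycine. Caspase-1 activates GSDMD, so your controls can lyse while the knockouts remain. If half the controls disappear, the rest could be twice as bright and you would see a tie. Glycine suppresses the final rupture without shutting the pores, allowing those cells to be measured.

The evidence is narrow and comes from mouse macrophages, so treat your first run as a test of whether keratinocytes are protected.

1. Give each genotype four treatments: vehicle, talabostat, glycine plus vehicle, and glycine plus talabostat. Reserve wells for blanks and complete lysis.
2. Start glycine an hour ahead of talabostat. Keep it at 5 mM in every later liquid, including dye, wash and imaging buffer.
3. Try six hours initially, and confirm that your cells have responded by then. Remove supernatant for LDH before staining, and calculate percent release as 100 × (sample − unstimulated)/(fully lysed − unstimulated).
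4. Proceed only if glycine brings control release close to knockout release. Otherwise, cut the dose or the time. This is the essential check, and small viability dyes cannot replace it because they cross open pores.
5. Stain with 2 µM MitoSOX at 37°C for 30 minutes, rinse gently, and measure at 510/580 nm.
6. Subtract blanks and calculate fold change over vehicle within each genotype and glycine condition. Use the interaction in a two-way ANOVA on independent experiments to ask whether glycine alters the genotype gap.
7. Verify similar cell counts and an unchanged baseline with glycine. Check that 20 µM MitoTEMPO, added an hour before talabostat, blunts the response. Inspect some wells for nuclear fluorescence, since protected cells may have depolarized mitochondria.

If controls become brighter than knockouts once protected, that supports a caspase-1 contribution that cell loss had obscured. If they remain alike with LDH matched, a large contribution at that time is less likely. Glycine will not restore cells lost through apoptosis or detachment.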